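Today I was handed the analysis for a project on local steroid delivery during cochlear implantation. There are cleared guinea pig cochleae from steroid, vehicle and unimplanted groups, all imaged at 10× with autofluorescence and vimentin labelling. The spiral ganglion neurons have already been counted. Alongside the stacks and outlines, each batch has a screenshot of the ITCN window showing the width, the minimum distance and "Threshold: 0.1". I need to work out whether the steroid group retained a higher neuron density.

My first question is whether these numbers can stand in for hand counts. ITCN gives far too many detections at threshold 0.0, which is reportedly how the copy on the official ImageJ site runs, having no field to change it. My screenshots show the field, as in the UC Santa Barbara version, and it reads 0.1 in every batch. I can go ahead with the recorded counts. Applying the conversion meant for 0.0 would only push them too low.

I will begin with the ordinary check of size settings. The reference values are a 17 µm cell diameter and an 8.5 pixel minimum distance at 10×, which need to suit our pixel size.

Next I will go through the outlines. I want Rosenthal's canal traced in about five mid-modiolar sections per region, and I will drop any section darkened by the electrode's shadow.

As with any automated count, I will ask someone who has not seen the results to count a subset of the same areas by hand, covering every turn. Their total divided by the software's total gives our own calibration factor, which I expect to be near one. If we later want to compare base with apex, I will work it out for each turn separately.

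Then I will compute density as 10,000 × count / area in µm² and take a mean per animal. The unimplanted group gives me a plausibility check, since such ears usually come out near 20 neurons per 10,000 µm². I will treat that as a rough guide to the group mean and will not hold single sections to it.

Finally, I will compare steroid with vehicle, using animals as the replicates. My write-up will give the plug-in's source and say that counts were made at 0.1 and needed no threshold conversion.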